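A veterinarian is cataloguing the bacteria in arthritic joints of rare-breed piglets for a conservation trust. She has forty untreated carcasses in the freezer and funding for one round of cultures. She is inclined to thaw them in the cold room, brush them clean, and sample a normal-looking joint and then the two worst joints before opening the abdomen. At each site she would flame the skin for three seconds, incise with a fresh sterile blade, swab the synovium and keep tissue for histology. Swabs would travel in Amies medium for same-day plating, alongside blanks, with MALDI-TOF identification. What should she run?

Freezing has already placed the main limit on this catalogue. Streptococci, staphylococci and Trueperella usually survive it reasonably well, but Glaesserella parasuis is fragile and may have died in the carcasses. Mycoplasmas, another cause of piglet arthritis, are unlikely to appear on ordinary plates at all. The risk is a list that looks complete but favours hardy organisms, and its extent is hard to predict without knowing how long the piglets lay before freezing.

The list could also gain organisms that were never in a joint. What does the blade pass through on its way in, and would three seconds of flame have killed everything there? Thawed skin is cold and probably damp, so bacteria sheltered by hair and folds may survive and be carried inward. I cannot say how often, but skin staphylococci could pass for pathogens, and mixed growth could hide the real cause. Blanks never touch the skin, and the normal-looking joint would expose the problem only after her single culture round was spent.

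She should therefore wet each brushed site with 70% alcohol, let it evaporate, move the bottle and wipes away, and then flame and incise. Some contamination may remain, so she should keep the control joints and histology, giving most weight to heavy, pure growth from inflamed joints. She should also freeze unfixed synovium for later Glaesserella and mycoplasma PCR, and describe the catalogue as bacteria recoverable from frozen carcasses.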